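A physiologist would naturally assume that mouse blood keeps on ice. Yet two hours there can remove most of its plasma arginine while ornithine climbs, probably because an enzyme goes on converting one into the other. Collecting a sample need not stop its chemistry.

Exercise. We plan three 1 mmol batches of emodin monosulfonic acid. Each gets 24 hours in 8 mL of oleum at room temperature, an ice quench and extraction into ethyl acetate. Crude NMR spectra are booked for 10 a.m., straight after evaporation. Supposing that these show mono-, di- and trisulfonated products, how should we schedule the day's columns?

Solution. The schedule rests on measuring material that still holds reactive leftovers. In such material, early forms can give way to later ones. The polysulfonated products correspond to arginine and the monosulfonic acid to ornithine, with residual acid and water presumably doing the converting. Morning spectra will therefore understate the available yield, and immediate columns would discard useful material.

The physiologist must hurry, but we want the later form and should wait. Stirred in acetonitrile/hexane at room temperature, di- and trisulfonated emodin converge on one monosulfonic acid in about three hours, with no disulfonated isomer persisting. Start stirring each whole, unneutralised crude at ten. Check both layers and any solid at eleven and one, and book the columns for the afternoon, once the polysulfonated signals have gone.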